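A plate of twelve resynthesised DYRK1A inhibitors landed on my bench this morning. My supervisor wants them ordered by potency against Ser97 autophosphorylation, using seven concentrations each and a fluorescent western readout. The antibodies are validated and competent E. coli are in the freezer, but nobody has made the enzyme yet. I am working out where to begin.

Above all, I must make the Y319E phosphomimetic and express it at about 6 °C. Y319D would also do, whereas the same changes at Tyr321 would give me aggregates. Low temperature keeps Ser97 largely unmodified in the bacteria, and the acidic residue imitates the activation-loop phosphate it seems to need later. With cold alone, wild type gains nothing at Ser97. Stripping mature enzyme is no shortcut, because the opportunity passes with folding. I'll keep the preparation chilled and confirm that ATP raises the band before starting the titrations.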